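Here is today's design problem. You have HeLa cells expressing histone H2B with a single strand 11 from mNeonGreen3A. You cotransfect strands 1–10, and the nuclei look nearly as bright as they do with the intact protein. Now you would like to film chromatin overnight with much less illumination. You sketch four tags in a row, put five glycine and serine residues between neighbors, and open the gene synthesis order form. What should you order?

If you order that sketch, expect hardly more light than you already have. Those strands have greasy residues, and you have just tethered them together. We think they cling to each other and so miss their partner. That comes from a moderately confident prediction, so treat it as a likely explanation.

What can we spare? Look at the barrel. The last three residues, an aspartate and two methionines, do little there, yet those methionines sit in the predicted cluster. Take all three off every repeat. Then try adding back one aspartate or two, so neighbors might repel, and try each version with tyrosine in place of phenylalanine 12. Leave the spacers and H2B alone.

Now, would you pick the winner using single tags? Remember that your original single tag looked excellent. You have to compare arrays, with the native array beside them.

Give them fourfold excess of a marked large-fragment plasmid, keeping total DNA fixed. In marker-positive cells, divide green by a reference expressed from the tag's transcript and take the median. Four-copy brightness over single-copy brightness is your gain, and roughly double is realistic. Check against intact protein in case your denominator shrank, then check the spectrum and look for clumps in high expressers.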